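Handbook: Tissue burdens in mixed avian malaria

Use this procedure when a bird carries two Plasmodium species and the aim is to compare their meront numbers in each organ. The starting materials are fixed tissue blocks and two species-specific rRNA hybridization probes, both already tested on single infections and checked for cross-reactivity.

Each species is counted with a different probe, and nothing yet measures the total. Either probe may miss meronts despite its controls, which would inflate the other's apparent share.

1. From every block, stain consecutive sections with the first species probe, a genus probe, the second species probe, and haematoxylin and eosin. Losses are erratic, so spot checks are insufficient.

2. Measure species densities A and B and genus density G in corresponding regions. Omit blood stages, which are not tissue meronts.

3. Repeat some genus sections to gauge sampling variation.

4. Accept A/(A + B) if the sum matches G. An excess suggests cross-hybridization or weak genus staining.

5. List any deficit, 1 − (A + B)/G, as unassigned. Those meronts could be either species, so the first one's share spans A/G to 1 − B/G.

These bounds assume only two species, detected equally by the genus probe. They rest on reasoning and lack formal validation, so also compare species and genus counts in your own single infections.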